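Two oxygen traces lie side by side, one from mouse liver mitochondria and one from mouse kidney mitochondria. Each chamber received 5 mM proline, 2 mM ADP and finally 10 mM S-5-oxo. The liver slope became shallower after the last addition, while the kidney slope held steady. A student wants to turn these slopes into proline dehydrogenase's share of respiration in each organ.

Write respiration as B + P, where B is background and P depends on proline dehydrogenase. An inhibitor removing fraction f of P leaves B + (1 − f)P, so the drop equals fP.

A zero drop therefore implies P = 0 only if f is known to exceed zero. For 10 mM S-5-oxo, f is appreciable in liver but near zero in kidney.

Tetrahydro-2-furoic acid (THFA) inhibits in both. Repeat with 2, 5 and 10 mM THFA at unchanged proline. A growing kidney drop reveals P despite S-5-oxo resistance. Because supporting evidence is limited, verify enzyme inhibition in permeabilized samples.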